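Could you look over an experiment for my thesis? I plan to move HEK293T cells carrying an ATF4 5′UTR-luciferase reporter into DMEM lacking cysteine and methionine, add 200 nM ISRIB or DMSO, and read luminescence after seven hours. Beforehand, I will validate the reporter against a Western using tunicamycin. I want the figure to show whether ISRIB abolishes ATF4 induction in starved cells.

Add an endogenous ATF4 Western to the starvation experiment itself. In HEK293T cells lacking these two amino acids, 200 nM ISRIB eliminates the reporter's weak induction but only partly lowers ATF4 protein. With tunicamycin it blocks both, so your validation could pass and still leave you wrongly writing "abolishes".

1. Set up fed, starved and tunicamycin-treated (2 µg/ml) cells, each with DMSO or ISRIB, in triplicate. Use the cells that your thesis claim will describe.
2. Harvest at seven hours and quantify both ATF4 protein and luciferase.
3. Confirm that ISRIB blocks both tunicamycin responses. A band that survives in starved cells then cannot be blamed on inactive compound.
4. Compare ATF4 in starved, ISRIB-treated cells with the fed controls and the starved DMSO samples. A band that falls but stays above the fed level means partial inhibition.

Build the figure around the starvation blot, and write "abolishes" only if the protein itself returns to baseline.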